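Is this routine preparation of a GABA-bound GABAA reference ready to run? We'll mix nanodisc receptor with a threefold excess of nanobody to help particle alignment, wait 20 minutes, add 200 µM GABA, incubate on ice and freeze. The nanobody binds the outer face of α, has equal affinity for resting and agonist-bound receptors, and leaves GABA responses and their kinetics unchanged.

A protein binder going in ahead of a small ligand is worth a pause, because one that prefers the occupied shape may close a site before it fills. A potentiating nanobody can apparently do this remotely, leaving the GABA pocket of a subunit it touches shut and empty.

The driving force would be that conformational preference, and your nanobody has none. Its unchanged response kinetics also show that GABA gets in normally.

The concern about adding a potentiator first therefore doesn't apply to your silent binder, which is just the kind suited to a reference structure. Keep the order and the 200 µM GABA, and run it as written.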